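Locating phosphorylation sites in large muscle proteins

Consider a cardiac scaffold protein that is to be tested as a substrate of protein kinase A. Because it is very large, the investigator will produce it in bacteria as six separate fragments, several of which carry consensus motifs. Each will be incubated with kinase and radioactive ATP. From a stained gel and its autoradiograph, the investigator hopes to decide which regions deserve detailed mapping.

An unlabeled fragment can contain a shorter stretch that labels efficiently when expressed alone. This is known for one kinesin fragment pair with Aurora B, and needs checking for other kinases and substrates.

Therefore, however bright the other lanes are, trim each negative fragment around its motifs and assay both lengths together at equal loading. Include a known substrate and kinase-dead, tag-only and no-substrate controls. Two negatives in a working assay lower a region's priority without eliminating it. If the trimmed piece labels, retain the region as a candidate and seek confirmation in native cardiac protein.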